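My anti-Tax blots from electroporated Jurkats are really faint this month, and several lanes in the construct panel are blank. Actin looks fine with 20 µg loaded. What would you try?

My best bet is that electroporation efficiency has dropped, with a tired antibody second. Actin only vouches for loading and transfer.

Run a known positive (old lysate or C8166) beside your samples with fresh primary and secondary, and electroporate a GFP control. If GFP is poor, thaw younger Jurkats, keep them below a million per ml, and replace the buffer. If the positive is faint, try fresh ECL and another antibody vial.

If both work but the same constructs stay blank, check those plasmids on a gel, re-prep them endotoxin-free, and confirm that they retain the epitope. NF-κB-defective mutants such as M22 can also run faint because NF-κB helps stabilize Tax in T cells. This varies between labs, so check whether co-expressing active IKK2 restores their bands.

Meanwhile, harvest at 24 hours, load 40 µg, and incubate the primary overnight at 4°C. Lysing directly in SDS buffer helps recover nuclear Tax.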